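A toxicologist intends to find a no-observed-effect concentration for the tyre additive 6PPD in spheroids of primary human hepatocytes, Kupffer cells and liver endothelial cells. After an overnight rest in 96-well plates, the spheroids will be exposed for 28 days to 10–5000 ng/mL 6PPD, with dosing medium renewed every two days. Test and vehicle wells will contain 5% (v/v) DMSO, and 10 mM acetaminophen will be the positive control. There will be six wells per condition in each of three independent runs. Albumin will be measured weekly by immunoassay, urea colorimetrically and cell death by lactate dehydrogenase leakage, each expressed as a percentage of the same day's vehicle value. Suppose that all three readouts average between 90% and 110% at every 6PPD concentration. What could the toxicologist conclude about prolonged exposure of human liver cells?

The toxicologist could not conclude that prolonged 6PPD exposure is harmless, or assign a no-observed-effect concentration of 5000 ng/mL, because the vehicle itself is toxic.

A solvent shared by all wells usually cancels out, and at 0.1% DMSO any modest shift in secretion would be acceptable. Here, however, it is 5%, roughly 0.7 M and fifty times that level. Over 28 days this is likely to injure or kill much of each spheroid and to disturb the metabolism on which 6PPD toxicity might depend. Expressing results as a percentage of the same day's vehicle hides that damage, since two equally failing cultures still give about 100%. Lactate dehydrogenase leakage can also match once the cells have died and medium changes have removed the enzyme. Even a response to acetaminophen would not establish sensitivity to subtler, chronic injury.

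The study should be repeated with DMSO at about 0.1% or less, which needs only a 5 mg/mL stock. Medium-only wells and absolute albumin, urea and ATP values should confirm that the vehicle spheroids stay healthy throughout.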